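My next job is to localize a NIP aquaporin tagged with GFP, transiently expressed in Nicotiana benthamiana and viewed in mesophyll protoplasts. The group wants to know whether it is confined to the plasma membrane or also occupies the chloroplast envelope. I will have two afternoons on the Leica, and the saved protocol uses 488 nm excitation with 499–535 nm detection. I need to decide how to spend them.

The saved protocol will serve for bright membrane far from chloroplasts. It cannot settle the envelope question by appearance, because the chloroplasts' own emission can draw a green border in these cells. I must not talk myself into GFP just because chlorophyll peaks in the red.

Most of my time should go to lifetime measurements. With FAST FLIM, I need the ×40 water objective (NA 1.1), excitation at 473 nm, detection at 493–550 nm and 10 line accumulations. Labeled plasma membrane will give me GFP's lifetime, and I will search the border for that component.

In case the module is unavailable, I will infiltrate extra leaves with Agrobacterium lacking GFP and make two matched preparations. Across many cells at unchanged settings, the fusion's borders would have to be far brighter than theirs.

If either test shows GFP, I will use markers to separate envelope from surrounding cytosol and membranes. If the lifetime component is missing, I will report the plasma membrane labeling I can verify, with no envelope GFP detected.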